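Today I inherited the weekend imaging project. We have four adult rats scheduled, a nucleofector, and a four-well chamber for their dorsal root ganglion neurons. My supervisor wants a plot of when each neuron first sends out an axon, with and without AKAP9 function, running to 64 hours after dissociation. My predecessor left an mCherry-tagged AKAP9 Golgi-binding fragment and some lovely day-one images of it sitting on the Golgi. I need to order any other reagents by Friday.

Reusing that plasmid is tempting, but I need healthy cells on day three, and the fragment compromises long-term survival. I would be plotting dying neurons as failures, and those left might barely express it.

I'll order BFP-marked Cas9 constructs with independent AKAP9 guides and a non-targeting control. Will knockout be too slow? In these neurons, delivery before plating should lower the protein by 48 hours and block initiation through 64. The depletion evidence is slim, so I'll stain spare dishes for AKAP9 and GM130 at 48 hours.

Each rat gives about one reaction, which means I need more animals to cover the controls. I'll nucleofect 1 µg each of Cas9 construct and membrane GFP, change the medium two hours later, and film every 15 minutes from hour 24. Scoring blind, I'll calculate each animal's initiating fraction among living neurons that began without axons, and compare deaths separately.

The mCherry fragment still has a job. Short assays at 24–36 hours can address the Golgi pool, which a whole-cell knockout cannot isolate.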